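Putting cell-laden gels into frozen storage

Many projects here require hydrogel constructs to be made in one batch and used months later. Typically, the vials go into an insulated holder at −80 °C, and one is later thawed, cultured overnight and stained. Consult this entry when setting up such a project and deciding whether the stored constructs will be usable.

Cells injured during freezing can still score as alive a day after thawing, so that score cannot vouch for your holder.

1. Record the temperature inside a medium-filled dummy vial during about four normally loaded runs. Holders advertised alike may differ threefold in cooling time.
2. Look for about half an hour between −10 and −40 °C, which equals 1 °C/min. Add insulation and remeasure if cooling is much faster.
3. Culture pilot constructs for four days beside unfrozen controls, because lost secretion, arrested growth and late death need time to show.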